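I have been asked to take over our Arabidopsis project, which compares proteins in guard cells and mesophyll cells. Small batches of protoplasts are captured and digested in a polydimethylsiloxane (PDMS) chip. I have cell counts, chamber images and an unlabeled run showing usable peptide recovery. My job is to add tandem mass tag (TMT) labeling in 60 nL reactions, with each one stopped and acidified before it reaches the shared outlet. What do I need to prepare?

My habit would be to reach for hydroxylamine and then formic acid. But both would go into PDMS here, where that sequence can generate bubbles and darken the channels. A bubble could push my guard cell digest out of its chamber or block its exit.

I will make up 200 mM Tris at pH 8 instead, since its primary amine will use up the spare tag. I can keep triethylammonium bicarbonate as my labeling buffer.

For a starting concentration of 50 mM, I need 60 × 50 / (200 − 50) = 20 nL of Tris after the hour of labeling. I must allow another full hour with shaking, because mixing alone could outlast my usual 15-minute quench. Then 80 nL of 10% formic acid brings me to 5%, ready for pooling and C18 desalting. Each reactor therefore has to hold 160 nL.

The evidence for this incompatibility is qualitative and limited to one platform, so I will photograph a blank run first. I will also add unlabeled peptide to a spare quenched reaction. If it picks up tags, I need more time or more Tris.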